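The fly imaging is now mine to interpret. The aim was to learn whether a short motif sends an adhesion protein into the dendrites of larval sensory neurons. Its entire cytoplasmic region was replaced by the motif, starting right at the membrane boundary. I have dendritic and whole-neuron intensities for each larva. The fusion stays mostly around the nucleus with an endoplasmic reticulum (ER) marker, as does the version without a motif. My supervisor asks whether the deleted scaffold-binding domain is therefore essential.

Before blaming that domain, I should look at the first few residues we removed. A lysine or arginine there helps fix the helix in the membrane, and without it the protein might never leave the ER, however good its motif. If one is missing, I'll make two more lines, restoring it by itself and together with the motif, and compare them with our current two. Escape that needs both would show that exit is possible without the domain. With only one receptor as precedent, I'll treat this as a control and leave the answer open.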